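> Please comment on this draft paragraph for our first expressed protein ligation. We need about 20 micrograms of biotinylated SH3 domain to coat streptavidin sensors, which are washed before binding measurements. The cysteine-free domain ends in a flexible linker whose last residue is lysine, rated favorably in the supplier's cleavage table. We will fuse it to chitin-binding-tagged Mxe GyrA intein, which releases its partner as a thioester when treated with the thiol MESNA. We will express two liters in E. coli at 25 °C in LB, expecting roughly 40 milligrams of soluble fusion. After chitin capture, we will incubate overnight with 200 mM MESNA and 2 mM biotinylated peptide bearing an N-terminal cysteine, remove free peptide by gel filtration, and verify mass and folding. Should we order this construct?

I need to end with 20 micrograms of folded, biotinylated domain on hand, so how much can go missing along the way? The tagged intein is about 28 kilodaltons and an SH3 domain with a linker about eight. Forty milligrams of fusion therefore contains roughly nine milligrams of domain, and an overall recovery near a quarter of a percent would suffice.

The fusion could cleave prematurely in the bacteria, or cleave poorly on the resin. Both depend strongly on the residue before the intein, but lysine is rated favorably and sits on a flexible linker. Even ten percent cleavage, ten percent ligation and half lost in purification would leave about 45 micrograms.

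Could I have plenty of protein with little biotin on it? The thioester can hydrolyze, and the lysine side chain could conceivably attack it to form a lactam. However, that amine is mostly protonated at ordinary ligation pH, and 2 mM cysteine peptide is present to capture the thioester as it forms. Gel filtration will probably leave unligated domain mixed with product, so total protein could overstate my yield. Still, the mass check distinguishes them, and unbiotinylated domain washes off the sensors before any binding is measured.

The reverse problem is biotin without protein, since free peptide would compete for streptavidin and survive washing. But gel filtration is already there to remove it, and a short peptide should separate from the domain. With this much surplus, I would lose nothing important by leaving overlapping fractions behind.

Might the product have the right mass and be inactive? A high MESNA concentration threatens disulfides, but this domain has no cysteines. The single cysteine gained at the junction lies beyond the linker, away from the binding surface, and folding will be checked anyway.

None of these losses looks capable of consuming a margin of several hundredfold, and the likeliest impurity is removed by the application itself. I am quite confident this will supply enough material, and I would order the construct as drafted.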